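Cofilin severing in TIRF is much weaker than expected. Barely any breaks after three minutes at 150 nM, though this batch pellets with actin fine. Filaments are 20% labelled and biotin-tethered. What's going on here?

My best bet is that too little cofilin is binding. Pelleting at micromolar concentrations says little about occupancy at 150 nM, where mammalian cofilin-1 can be slow to form clusters, especially on young, labelled filaments. If you use phalloidin or phosphate buffer, remove it first, since both oppose binding.

The quickest test is to run 30, 150, 500 and 1,500 nM in separate chambers, washing each with buffer after three minutes. Compare breaks per micron with a buffer-only control to separate these causes:

1. If severing improves at higher concentrations, binding is limiting. Cofilin prefers ADP-actin, so age the filaments for 15 minutes with about 0.1 µM G-actin present. Limit adsorption by blocking with BSA, diluting cofilin just before use into buffer with 0.5 mg/ml BSA, and flushing through five chamber volumes. If it remains weak, try 10% label, preferably on lysines, since dyes can interfere.

2. If gaps appear only slowly and fragments stay put, the tethers may be hiding breaks. Closely anchored pieces look continuous until their ends shrink apart. Reduce the biotin density five- to tenfold so that filaments wobble between anchors.

3. If severing improves at 30 nM or comes in a burst during washout, the filaments are saturated. Breaks occur mainly at boundaries between bare and decorated stretches, so use less cofilin. This is more plausible with yeast cofilin.

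Check the pH of the complete imaging buffer too. Glucose oxidase acidifies it over time, which changes cofilin's behaviour, so mix it fresh and match the pH used for the rate you expected.

If nothing severs, incubate unlabelled, aged filaments at 2 µM with and without 0.5 µM cofilin for two minutes, then dilute into fluorescent phalloidin and compare lengths, using cut tips to avoid shearing. Shorter filaments with cofilin point to your label or surface, while no difference means it is time to try another batch.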